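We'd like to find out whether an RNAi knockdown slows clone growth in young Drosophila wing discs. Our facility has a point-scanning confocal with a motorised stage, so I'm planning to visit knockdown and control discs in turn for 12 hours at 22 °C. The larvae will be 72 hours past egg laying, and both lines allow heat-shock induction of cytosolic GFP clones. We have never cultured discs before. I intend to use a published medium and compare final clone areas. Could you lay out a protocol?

Begin with the medium, because if the controls stop growing, a real knockdown effect can shrink or vanish. For discs this young, use your published long-term recipe plus adenosine deaminase (ADA). The expectation of better cultures comes from working experience, without a measured effect size.

1. Prepare ADA (Roche 10102105001) freshly at 10 µg/ml and add 41.5 µl per 50 ml of medium, for a final 8.3 ng/ml. Log its lot and specific activity. Give both genotypes the same batch. You can do without methoprene, which did not noticeably help discs of this age.
2. Induce sparse clones with 4 minutes at 37 °C, and dissect 12 hours later.
3. Sandwich the discs between a coverslip and a porous polycarbonate membrane, with spacers of roughly 50 µm, in 1 ml of medium.
4. Aim for a stack every 10 minutes at 1 µm spacing. On your scanner, keep laser power low and visit only as many discs as fit in that interval.
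5. Measure clone volumes by 3D segmentation. Final areas can undercount growth, because disc proper cells begin to lengthen and narrow at this stage.
6. Average three successive frames for each hourly value, calculate ln(V₂/V₁)/(t₂ − t₁), and graph the rates against time. An endpoint cannot distinguish slow growth from fast growth followed by a halt. Well-growing disc proper clones double in roughly eight hours, or about 0.09 per hour.
7. If the control curves flatten, do not yet attribute that to development. On two separate days, assign control siblings to ADA or vehicle in a shared medium batch, and assess clone growth or mitoses at 8–12 hours. Stay with ADA if it comes out ahead, and treat it as optional if both do well. If neither grows, work through enzyme activity and dose, dissection damage, mounting, laser exposure and base medium.

Once the controls grow steadily, compare the hourly volume growth rates of the two genotypes.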